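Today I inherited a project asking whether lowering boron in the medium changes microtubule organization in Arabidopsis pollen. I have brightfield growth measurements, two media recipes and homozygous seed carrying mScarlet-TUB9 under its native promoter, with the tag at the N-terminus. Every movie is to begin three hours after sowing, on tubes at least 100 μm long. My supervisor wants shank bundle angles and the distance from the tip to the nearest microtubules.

I'll keep the existing line and start by confirming filaments in tubes grown in standard medium. N-terminal mScarlet fusions of TUB9 or TUB4 can label tubes, and tubes are all I will be filming.

The time to worry would be if I needed hydration or anything else inside the grain. Tagged tubulins stay largely diffuse in Arabidopsis grains, even pollen isoforms under native promoters in their own mutants, and EB1 fusions don't help. I would then want a moderately expressed MAP4 microtubule-binding domain, as LAT52::mCherry-MBD. My movies begin long after germination, so I have no reason to spend months building that.

My plan is as follows.

1. I'll look for long shank bundles, short subapical microtubules and a nearly empty apex in growing tubes.
2. I'll compare that pattern with anti-β-tubulin staining of wild-type tubes. The evidence on these markers is qualitative and labs have had mixed results, so I want to see agreement here.
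3. I'll compare germination, tube growth rate and seed set with wild type. This can't replace the staining, because tubes grow almost normally without microtubules.
4. I'll treat a spare dish with 1.5 μM oryzalin alongside a solvent control. The treated filaments should disappear in about 15 minutes.
5. I'll divide each pollen collection between the two media and record short z-stack movies at three hours, using identical settings and low laser power. I'll repeat this with separate plants on several days.
6. With the files coded, I'll measure bundle angles against the local tube axis and the gap between the tip and the first microtubules. I'll also record each tube's growth rate so that I can recognize stalled tubes.

I'll compare the media using pollen collections as replicates and state the conclusions for established tubes. The seed can go in this week.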